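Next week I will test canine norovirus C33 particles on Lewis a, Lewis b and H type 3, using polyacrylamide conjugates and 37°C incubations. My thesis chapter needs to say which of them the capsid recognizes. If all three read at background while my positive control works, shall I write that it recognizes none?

That sentence would discard a real ligand. C33 particles can bind Lewis b on albumin while reading negative on polyacrylamide. In a few experiments, they also bind H type 3 weakly at 4°C despite a blank at 37°C. Add albumin conjugates of all three, redo negatives at 4°C, and cross-check with phenotyped saliva at 1:1,000. Expect Lewis b to bind on albumin, and count it if unrelated albumin conjugates stay blank. Give each hit's conjugate and temperature, and describe whatever remains as "no binding detected" under the conditions you name.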